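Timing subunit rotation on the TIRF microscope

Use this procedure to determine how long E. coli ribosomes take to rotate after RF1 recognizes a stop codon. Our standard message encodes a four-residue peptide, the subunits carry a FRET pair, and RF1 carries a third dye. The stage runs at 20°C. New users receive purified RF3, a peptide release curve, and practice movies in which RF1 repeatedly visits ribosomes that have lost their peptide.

1. **Load peptidyl-tRNA complexes and score first bindings separately.** These ribosomes wait about 30 s for an RF3-independent activation step that repeat visits skip. Adding release time, about 0.5 s, to the practice dwells underestimates the wait roughly tenfold. Omit recycling factor to see both classes.

2. **Measure the chamber temperature.** Activation shrinks to under 1 s at 30°C.

3. **Film for six minutes at 10 frames per second.** Dyes should last about 300 s so that long waits survive.

4. **Vary RF3 from zero upward.** Fit τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]), with mean wait τ, activation rate ka, RF3 dissociation constant K, and RF3-free and RF3-bound rotation rates k0 and k3. Drop 1/ka for repeat visits. Fix k3 from productive arrivals of labeled RF3, since the plateau combines it with ka.

5. **Verify the result, because other peptides and codons may differ.** Confirm fast peptide release and similar RF1 departure rates in both classes. With excess complexes and saturating RF3, active RF1 divided by the initial bulk release rate should approximate the plateau.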